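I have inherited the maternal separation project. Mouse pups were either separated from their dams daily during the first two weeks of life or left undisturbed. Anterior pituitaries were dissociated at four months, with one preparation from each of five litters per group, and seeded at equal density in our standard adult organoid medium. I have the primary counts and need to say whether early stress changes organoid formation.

Could the medium be hiding anything? It would worry me if one group's cells had come straight from neonates, since the heavily supplemented adult recipe holds back their outgrowth. I would then grow both groups in a reduced medium too. Here only the treatment was neonatal. Every gland came from a four-month-old, so adult medium is appropriate and I can use these counts as they stand. I will average domes within each litter, compare groups with Welch's t-test, and report the difference with its confidence interval.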